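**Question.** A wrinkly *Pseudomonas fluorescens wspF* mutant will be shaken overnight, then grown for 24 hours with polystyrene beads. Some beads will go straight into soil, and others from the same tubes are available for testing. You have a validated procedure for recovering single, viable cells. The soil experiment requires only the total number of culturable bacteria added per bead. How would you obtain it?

**Model answer.** Clumping would ordinarily threaten the count, but the recovery procedure yields single cells.

A costly trait is being propagated, so variants that abandon it may spread. With this mutant, 20–40% of bead colonies can be smooth, probably through suppression of matrix production. That misleads when a total is attributed to wrinkly cells, and such work needs colony types scored in inoculum and harvest.

Here, however, the total itself is wanted. A smooth cell counts as much as a wrinkly one, and the tested beads represent those entering the soil.

Recover the cells from replicate beads, plate serial dilutions and count every colony. Multiply by the dilution factor and recovery volume, divide by the plated volume, and report the mean and spread.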